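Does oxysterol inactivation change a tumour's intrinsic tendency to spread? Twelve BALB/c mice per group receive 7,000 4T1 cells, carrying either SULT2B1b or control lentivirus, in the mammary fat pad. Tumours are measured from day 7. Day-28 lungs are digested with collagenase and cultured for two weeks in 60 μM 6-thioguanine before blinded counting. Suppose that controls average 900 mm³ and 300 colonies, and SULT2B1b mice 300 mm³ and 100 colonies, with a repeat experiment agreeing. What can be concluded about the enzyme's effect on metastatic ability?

A threefold fall in lung colonies looks like reduced metastatic ability. Because 4T1 cells resist 6-thioguanine and normal lung cells do not, the counts do reflect viable tumour cells in the lungs.

However, lung burden also depends on how much tumour has been shedding cells, and for how long. That could be set aside if the primaries were similar, or if the colony difference far exceeded the size difference. Here both fell threefold: 300/900 and 100/300 each give one colony per 3 mm³. Slower primary growth could account for the entire result, and repeating the experiment repeats the confound. Nor do equal ratios prove equal ability, since seeding need not scale linearly with final volume.

To separate the explanations, resect primaries at a matched size and count colonies after a fixed interval, accounting for cumulative tumour burden from the growth curves. Tail-vein injection of equal cell numbers would test lung colonization separately.

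As it stands, SULT2B1b reduces primary growth and day-28 lung burden, but an effect on intrinsic metastatic ability is not established.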